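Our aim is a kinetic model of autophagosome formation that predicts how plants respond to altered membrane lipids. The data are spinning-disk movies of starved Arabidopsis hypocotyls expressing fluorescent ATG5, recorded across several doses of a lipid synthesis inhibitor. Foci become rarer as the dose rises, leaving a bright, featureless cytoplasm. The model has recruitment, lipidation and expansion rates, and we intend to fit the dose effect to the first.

Every observation here depends on ATG5 being clustered enough to see. Molecules on small, arrested membranes would be scored as unrecruited, so the model could fit well while assigning the drug to the wrong rate.

Before fitting, we will fractionate hypocotyls at the filmed doses and times, alongside unstarved and vehicle controls. Cleared, detergent-free homogenates will be ultracentrifuged, and input, supernatant and pellet will be probed for ATG12–ATG5, ATG18, the membrane marker PIP2;7 and the soluble marker UGPase. Within each replicate, we will calculate R = (target/PIP2;7 in the treated pellet) ÷ (target/PIP2;7 in the vehicle pellet). ATG8–PE will be quantified separately at about 30 minutes on 13% gels with 6 M urea, using an atg5 null to identify the band.

We will assign the effect to recruitment or retention only if R declines while input stays constant. If R holds or rises as ATG8–PE declines, we will model a block after binding, at or before lipidation. If neither declines, we will model defective assembly. Because crude pellets mix membranes and may include aggregates, R will not be treated as phagophore occupancy.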